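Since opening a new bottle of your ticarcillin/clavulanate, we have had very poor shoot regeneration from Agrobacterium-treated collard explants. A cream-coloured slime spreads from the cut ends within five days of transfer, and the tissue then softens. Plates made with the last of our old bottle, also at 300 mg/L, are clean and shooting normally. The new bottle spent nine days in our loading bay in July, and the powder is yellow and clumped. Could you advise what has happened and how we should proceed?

The new bottle has almost certainly been spoiled by heat and moisture, and the slime is Agrobacterium that is no longer being controlled. Clavulanate is particularly sensitive to damp, and without it the bacterium's beta-lactamase can destroy the ticarcillin. Yellow, clumped powder fits this, as do your clean plates from the old bottle.

Please stop using the bottle and discard any stocks and media made from it. Raising the dose is unreliable because the remaining potency is unknown. Send us the lot number, delivery date and a photograph so that we can look into a replacement and check the batch.

For the cultures in progress:

- Autoclave softened or heavily overgrown explants, as they rarely recover.
- Rinse firm explants three times in sterile water containing 500 mg/L cefotaxime or sound ticarcillin/clavulanate, trim the affected ends and blot dry.
- Plate them well apart on fresh medium with your usual selection, transfer weekly, and keep them separate from clean cultures.
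- Start a new infection as soon as you can, since rescued tissue often regenerates poorly.

Until you have fresh material, carbenicillin at 500 mg/L is a reasonable substitute. Cefotaxime at 250 to 500 mg/L also works, but can reduce Brassica shoot regeneration, so try it on a few plates first.

To confirm the cause, streak your Agrobacterium on an old-bottle plate, a new-bottle plate and one without antibiotic, and incubate at 28°C for two to three days. Growth on the new plate but not the old shows lost activity. Streak some slime alongside, because growth of that on the old plate would suggest an additional, resistant contaminant.

Refrigerate the replacement on arrival, keep it tightly closed with desiccant, and let it reach room temperature before opening to prevent condensation. Freeze filter-sterilised stock in single-use aliquots at -20°C or below and use it within about a month. Add it to medium cooled to 50 to 55°C, and use refrigerated plates within two weeks.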